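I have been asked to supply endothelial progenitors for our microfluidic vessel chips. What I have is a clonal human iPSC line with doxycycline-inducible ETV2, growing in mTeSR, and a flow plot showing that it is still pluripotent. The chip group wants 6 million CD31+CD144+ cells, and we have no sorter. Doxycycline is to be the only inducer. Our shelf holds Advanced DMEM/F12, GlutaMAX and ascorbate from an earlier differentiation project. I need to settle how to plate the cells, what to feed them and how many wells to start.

I will induce nearly confluent cells in plain, insulin-free DMEM/F12. The Advanced bottle looks like a substitute, but it contains insulin, which lowers purity, and I would expect only about a third of the cells to be double-positive in it. Even mTeSR would leave about a fifth unconverted. Since mTeSR also contains insulin, that cannot be the whole explanation. ITS and standard B-27 stay out too.

Cell numbers fall in plain medium, so sparse seeding will not do. My schedule is as follows.

1. On Monday, I seed 2 million single cells per well of a Matrigel-coated six-well plate in mTeSR with 10 µM Y-27632.
2. On Tuesday, I confirm near confluence, rinse away the mTeSR and add plain DMEM/F12 with 1 µg/mL doxycycline, without serum or growth factors.
3. On Wednesday and Thursday, I replace it with the same medium.
4. On Friday, at 72 hours, I harvest with Accutase, count viable cells and stain for CD31 and CD144.

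I am looking for cobblestones throughout and over 95% double-positive cells. Colony-like aggregates would suggest unconverted cells, and I would check the medium formulation and starting confluence first.

This clone may behave differently from the few lines behind the recipe, so I will compare 1, 2 and 3 million cells per well over three independent runs before setting acceptance limits. My yield is viable cells harvested × double-positive fraction ÷ cells seeded. If that came to 0.5 at 2 million per well, I would need six wells, plus a margin.

If I need more cells, I can replate them after induction on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2 for two days. Markers do not establish maturity, and function has not been shown for the 72-hour cells, so I should test it before the chip group relies on them.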